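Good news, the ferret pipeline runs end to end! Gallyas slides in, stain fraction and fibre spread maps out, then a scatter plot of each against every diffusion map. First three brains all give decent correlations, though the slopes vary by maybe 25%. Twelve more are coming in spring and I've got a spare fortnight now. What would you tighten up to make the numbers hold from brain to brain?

I'd spend most of the fortnight on staining consistency. Gallyas development is sensitive to time and temperature, and could easily shift stain fraction slopes by 25%. Fibre spread should be less affected, so compare the two: if mainly the stain fraction slopes vary, suspect staining, and if both do, look at the MRI and sampling too.

1. Measure your repeatability. Stain neighbouring spare sections in three separate runs, then sections from all three brains in one run. If the slopes converge in the shared run, you have a batch effect.

2. Fix the staining protocol. Standardise section thickness, developer temperature and timing, and use fresh developer. Reserve sections from one brain to include in every run, and spread each new brain across batches.

3. Standardise the imaging. Lock illumination and exposure, apply flat-field correction and convert to optical density. Set thresholds from the reference sections, since normalising each brain separately can erase real differences. Flag saturated white matter, where both measures become unreliable.

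4. Make the MRI comparable. Keep fixation time, PBS washing (usually a week or more at this size) and acquisition settings constant. Hold sample temperature within about 1 °C, because diffusivity changes by roughly 2% per degree.

5. Sample the same anatomy. Different proportions of grey and white matter change slopes, and registration error flattens them. Use matched regions with eroded borders, check white matter separately, and restrict fibre spread to tracts lying near the section plane.

6. Settle the analysis now. Choose two or three primary comparisons and plan a mixed model with slopes varying by brain, using regional means because neighbouring voxels aren't independent. Enter stain fraction and fibre spread together as predictors. Dispersed white matter often has less myelin, so a slope on spread alone can carry a density effect and convincingly point to the wrong diffusion parameter. Plot the two stain measures against each other in each brain to see how much this matters in your tissue, then check whether the joint slopes agree better across brains.

If stain fraction still wanders, try PLP or MBP immunostaining on adjacent sections and keep Gallyas for orientation. Before spring, freeze the code and have it produce a registration overlay and intensity histogram for every slide, so you catch bad runs while there's still tissue to restain.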